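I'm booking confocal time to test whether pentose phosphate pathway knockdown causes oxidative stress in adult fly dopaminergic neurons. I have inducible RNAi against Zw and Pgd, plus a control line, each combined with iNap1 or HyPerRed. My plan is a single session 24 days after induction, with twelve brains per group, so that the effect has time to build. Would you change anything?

Yes, add sessions around days 5 and 12. Weeks of knockdown can leave both sensors dark while equally old controls still fluoresce, making stressed neurons appear to contain less peroxide. Support for this is only qualitative and the onset is unknown, so find your own usable window.

At each session, compare all three genotypes with brains lacking a sensor, then test responsiveness. Give iNap1 brains 100 µM cumene hydroperoxide followed by 40 µM NADPH. Give HyPerRed brains 600 µM peroxide followed by 10 mM pyruvate. Expect to tune these doses, which were meant for permeabilized larval tissue.

Analyse an age, including day 24, only if every group is detectable and reacts. Stress should decrease iNap1 at 405 nm and increase HyPerRed, so be suspicious if they dim together. Check pH and iNap1 saturation too. Report dark brains as unmeasurable, with numbers for each genotype.

Finally, raise extra flies now for fixation on day 24. Quantify 4-hydroxynonenal relative to N-cadherin in a predefined region. That gives you a late measure of lipid damage even if both sensors fail.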